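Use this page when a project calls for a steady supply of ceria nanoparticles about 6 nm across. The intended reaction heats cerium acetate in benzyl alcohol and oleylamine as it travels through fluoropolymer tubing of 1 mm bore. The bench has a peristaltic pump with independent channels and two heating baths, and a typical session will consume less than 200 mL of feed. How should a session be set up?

Feed water alongside the precursor. This mixture clogs the tubing by itself, and water prevents that even while boiling.

1. Dry cerium(III) acetate hydrate at 130 °C for 10 minutes. Stir each 1.4 mmol with 21 mL benzyl alcohol and 9 mL oleylamine at room temperature. Keep these proportions, because stronger feeds are unproven.
2. Arrange successive 3 m lengths at 120 °C, 180 °C and room temperature, so the stream heats in stages and then cools.
3. Fasten the outlet in a vented receiver behind a shield in the hood, because steam can expel liquid in spurts.
4. Combine precursor at 2 mL/min and water at 1.5 mL/min in an unheated T-fitting, so droplets form before heating. Let the water boil.
5. Wash the particles three times with ethanol and cyclohexane to remove the reaction liquid, then vacuum-dry at room temperature.
6. Expect about 16 mg of powder per minute. Roughly a fifth is water, organics and carbonate, so record the yield after correcting it by thermogravimetry.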